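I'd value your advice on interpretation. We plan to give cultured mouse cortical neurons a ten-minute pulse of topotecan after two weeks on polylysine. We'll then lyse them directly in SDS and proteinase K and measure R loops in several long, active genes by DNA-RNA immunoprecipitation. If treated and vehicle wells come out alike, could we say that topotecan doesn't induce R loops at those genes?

Your claim would rest on not finding a reversible association after a harsh preparation. Such steps remove more than they are meant to, and the loss looks just like natural absence. In leaf cells, the actin-organising complex ARP2/3 can vanish during detergent treatment for staining, probably because ordinary fixation holds it too weakly.

In your wells, the drug itself may loosen the target. Topotecan, like camptothecin, reversibly traps topoisomerase I on cleaved DNA. SDS destroys the enzyme before it can close the break, and the remaining nick probably lets a nearby hybrid unwind. Immediate lysis does hide gains in camptothecin-treated human cancer cells. For topotecan in neurons this is only a suspicion, but it is enough to leave a flat result inconclusive.

Give the breaks a chance to close first. Rinse half the wells, including vehicle wells, and return them to warm drug-free medium for 15 minutes before lysis. Check in spare wells that trapped complexes fall to near baseline. If a gain emerges, fix cells at the end of the pulse and immunoprecipitate catalytically inactive RNase H1 (R-ChIP), which should show whether the gain preceded recovery.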